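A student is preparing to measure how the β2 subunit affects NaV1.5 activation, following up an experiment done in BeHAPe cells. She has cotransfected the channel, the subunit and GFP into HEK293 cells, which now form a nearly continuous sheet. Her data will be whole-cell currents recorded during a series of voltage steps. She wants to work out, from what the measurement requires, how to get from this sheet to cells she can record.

A faithful current trace requires an isolated cell and a tight seal. Isolation requires dispersal, while sealing requires smooth membrane, so dispersal must leave the membrane smooth. In BeHAPe cells, fresh medium and shear raise blebs, which is why conditioned medium and a fine mesh are used. That sensitivity belongs to the host line, and her host is HEK293, which tolerates routine handling. The ordinary preparation therefore meets both requirements. She should detach the cells, triturate them in fresh medium, seed them sparsely and patch single fluorescent cells after they attach.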